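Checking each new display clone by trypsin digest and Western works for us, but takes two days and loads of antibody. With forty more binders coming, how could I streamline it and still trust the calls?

Switch to staining intact cells in a 96-well plate and reading them by flow cytometry, which handles all forty in a day.

1. Grow and induce two colonies per clone in deep-well plates.
2. Stain about ten million cells in 50 µL with titrated fluorescent anti-tag antibody for 30 minutes on ice, wash twice and add a viability dye.
3. Include empty vector, a proven displayer and a periplasmic tagged control on every plate.
4. Set cutoffs using five or six clones you have already blotted, and reserve Westerns for borderline clones and finalists, since staining can miss truncation. In those digests, credit only fusion loss clearly exceeding that of a soluble periplasmic protein such as SurA, since leaky clones can admit protease yet retain OmpA.

Adding labelled target in a second colour tests binding too. Without a cytometer, use whole-cell ELISA with the same controls, normalised to OD600.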